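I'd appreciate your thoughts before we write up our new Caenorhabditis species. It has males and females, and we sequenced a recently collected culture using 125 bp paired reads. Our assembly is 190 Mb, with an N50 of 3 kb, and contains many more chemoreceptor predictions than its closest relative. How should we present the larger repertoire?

First establish that it exists. With heterozygous worms, a slight parameter change can break an assembly into redundant pieces, adding about half its proper length while omitting true sequence. Gene counts inherit both errors.

1. Derive expected size, coverage and heterozygosity from unassembled k-mers.
2. Build alternatives at adjacent settings.
3. Remap reads to each, discard duplicates, and measure depth and SNPs per base.
4. Compare receptor regions with those in the contiguous build closest to expectation.

Longer, shallower, less heterozygous regions suggest alleles counted twice. The opposite pattern suggests paralogs fused together.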